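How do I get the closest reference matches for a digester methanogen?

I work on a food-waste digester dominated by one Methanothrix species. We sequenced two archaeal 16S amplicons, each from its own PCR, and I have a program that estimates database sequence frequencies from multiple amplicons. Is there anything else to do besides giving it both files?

Run it three times with matching settings: once per amplicon and once with both. Such programs model read numbers, so primer bias or sequencing noise can make the combined answer include more references than one amplicon would.

For each run, take all your species' groups, divide their frequencies evenly among members, and rescale to proportions p totaling one. Then exp(−Σ p ln p) tells you how many candidates effectively remain. Report all three numbers. Use the tightest list as a working answer, and verify it against both amplicons' reads, since tightness does not prove accuracy.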